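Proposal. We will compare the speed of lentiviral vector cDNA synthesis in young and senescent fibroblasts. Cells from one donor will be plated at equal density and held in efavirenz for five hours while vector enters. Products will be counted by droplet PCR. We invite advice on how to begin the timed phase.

Review. Both rates are to be measured in cells emerging from a drug block. Such rates can reflect recovery as much as the underlying reaction, since clearing the medium needn't restore activity inside. If senescent cells shake off efavirenz more slowly, you could wrongly report that they support slower synthesis.

The related drug nevirapine gives grounds for concern. After four hours at 10 μM in 293T cells, medium exchange leaves cDNA rising slowly, if at all. This is unexplained, and whether it extends to your drug and cells needs testing.

In each cell population, compare untreated, pulsed and continuously treated wells, washed identically. Count early and late products at washout, hourly and a day later against one untreated reference. Try extra washes too, as improvement would suggest carryover. Time from washout only if both populations promptly approach their own untreated initial slopes. Otherwise omit efavirenz, bind the vector in the cold and start by warming.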